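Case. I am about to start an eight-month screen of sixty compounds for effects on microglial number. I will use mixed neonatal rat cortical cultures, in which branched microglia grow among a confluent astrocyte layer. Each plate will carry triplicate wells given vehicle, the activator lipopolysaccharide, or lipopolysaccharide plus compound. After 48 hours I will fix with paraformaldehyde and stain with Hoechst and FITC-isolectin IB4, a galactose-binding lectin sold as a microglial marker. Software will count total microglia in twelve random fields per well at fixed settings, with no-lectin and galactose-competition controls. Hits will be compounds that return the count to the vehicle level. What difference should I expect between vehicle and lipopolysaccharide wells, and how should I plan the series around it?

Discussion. You would probably expect lipopolysaccharide to raise the count, and it may well do so. But your software counts objects bright enough to pass a threshold, so reading that as cell number assumes that resting and activated microglia are equally detectable.

Suppose they are not. Experimental findings, though few, suggest that this lectin's binding varies with microglial state and tends to be stronger on activated cells. A branched cell also spreads its label over thin processes among astrocytes, whereas a rounded one makes a compact, bright object. Vehicle wells could therefore contain many uncounted microglia that lipopolysaccharide simply makes visible. A compound that prevented this change would score as a perfect hit without altering number.

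Would your controls catch that? Omitting the lectin and competing with galactose show that the signal is real sugar binding, but neither reveals missed cells. Hoechst totals are dominated by astrocytes, and fixed settings preserve the bias. Sampling noise concerns me less, because twelve fields in triplicate should handle it reasonably well.

The competing account is true proliferation, which is possible because astrocytes supply microglial growth factors. However, lipopolysaccharide can also arrest or kill microglia, so it is not a dependable mitogen over 48 hours. IB4 does label resting rat microglia, so the undercount could be modest, but I find a change in visibility at least as credible as a large increase in cells.

My prediction, with moderate confidence, is a higher IB4 count after lipopolysaccharide, with a smaller and possibly absent rise in true number. I cannot give you a defensible fold change to plan around.

Before committing the eight months, run vehicle and lipopolysaccharide wells from three independent preparations, co-stained for the myeloid nuclear factor PU.1, whose signal depends little on cell shape. Compare the fraction of PU.1-positive nuclei that your IB4 routine finds in each condition. If the nuclear count rises reproducibly, size the screen on that difference and use that readout. If only IB4 rises, you need a different stimulus to screen for microglial number.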